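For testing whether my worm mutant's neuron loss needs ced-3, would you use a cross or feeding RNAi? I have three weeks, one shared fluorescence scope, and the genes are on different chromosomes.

I'd do the cross. Most neurons respond poorly to feeding RNAi, so continued neuron loss would tell you very little. With unlinked genes, three weeks is tight but workable at 20 °C. Use a strong allele such as ced-3(n717), and borrow it locally if you can, since shipping could use up your slack.

Assuming your mutant carries a neuronal reporter, cross it to N2 males today, then mate the reporter-positive sons to ced-3 hermaphrodites around day 4. Single about ten fluorescent cross progeny around day 7, and after they lay, genotype to find the half carrying your mutation. If you already have mutant males that mate, use them directly and save a generation. Around day 11, single 80 to 100 fluorescent F2s, let them lay, and genotype both loci by PCR, sequencing where needed. One in 16 will be a double homozygote, unless the reporter is linked to either gene. Keep lines whose progeny all fluoresce, and score during days 15 to 21. You can confirm ced-3 by the absence of cell corpses in embryos under DIC.

Book the scope now for short picking slots and two scoring sessions. Score 50 to 100 stage-matched animals per genotype, blind, comparing wild type, both singles and the double, all with the reporter. The ced-3 single matters because cells that normally die can survive and express the marker, mimicking rescue, so check cell position as well as number. Restored neurons indicate ced-3 dependence, while unchanged loss points to another death route, a fate change or lost reporter expression.

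RNAi is the better choice only if your mutant is already in a neuronally sensitised background, such as one expressing sid-1 in neurons, or the loss appears too late in adulthood for the cross to finish. In that case, feed from the parental L4 stage alongside empty vector and GFP RNAi controls, and trust only a positive result.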